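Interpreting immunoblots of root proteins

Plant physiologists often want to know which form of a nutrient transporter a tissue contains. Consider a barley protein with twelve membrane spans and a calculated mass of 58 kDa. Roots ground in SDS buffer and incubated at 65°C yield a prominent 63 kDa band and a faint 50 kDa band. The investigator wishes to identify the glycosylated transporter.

Size alone cannot decide. Membrane helices bind SDS atypically, so a glycosylated monomer may migrate below its calculated mass. Meanwhile, SDS extraction at just 65°C can leave most of the protein as a discrete aggregate, sometimes only 25% higher, where a glycoform would be expected.

Before assigning either band, solubilize root membranes overnight at 4°C in 1% dodecyl maltoside. Give the cleared extract a night in reducing SDS buffer without heat, then run both preparations together. An upper band that yields to the lower one under gentle treatment is probably an aggregate. One that remains unchanged may be truly modified.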